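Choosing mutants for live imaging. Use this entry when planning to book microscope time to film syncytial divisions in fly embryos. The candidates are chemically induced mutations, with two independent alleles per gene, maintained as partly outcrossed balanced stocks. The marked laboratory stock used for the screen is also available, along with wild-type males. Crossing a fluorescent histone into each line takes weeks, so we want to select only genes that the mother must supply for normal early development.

Most people would first select lines that hatch worse than the screen's parent. However, a parent can hatch badly itself. At 25°C with wild-type fathers, one Zuker *bw; st* stock hatches about half its eggs, and partly outcrossed mutant/TM6 mothers hatch over four-fifths. Check your own stock as follows.

1. Mate mutant, parental and balancer heterozygote females to the same wild-type stock, so that fathers do not differ.
2. Score 300 to 400 eggs per genotype, over several collections, after 48 hours at 25°C. Compare the controls first, since a gap between them changes every apparent deficit. If both hatch well, simply use the parent.
3. If the parent is poor, fix at least 150 eggs per cross at 50 and 90 minutes. Stain with 0.1 μg/ml DAPI and clear overnight in 90% glycerol at 4°C. Add a sperm tail marker to recognize unfertilized eggs.
4. Assign cycle ≈ 1 + log2(nuclei) through cycle 8, and use peripheral nuclei thereafter. Stages show timing that hatch counts hide.
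5. Compare each mutant and the two controls, for example by ordinal logistic regression. To allow for three comparisons, test the P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.
6. Repeat without eggs that have not completed cycle 1, in every genotype. This is the key comparison: in that *bw; st* stock it closes the staging gap between controls while leaving later mutant delays visible. Where do the parent's eggs fail? Our best guess is at or before the first division, either unfertilized or arrested.
7. Report both analyses and the fractions excluded. The exclusion also removes the earliest mutant effects and gives no estimate of the hatching loss due to the mutation.

If the controls stay apart or the lag vanishes, try outcrossing and retest. Book imaging, with transgenic rescue alongside, for genes whose two alleles both trail the converged controls.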